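A competition pull-down should reveal which compounds stop two proteins from binding. Some synthetic inhibitors, called molecular tweezers, stick to the assay's beads, and real inhibition goes unnoticed. Beads without any bait protein expose the problem.

Fluorescent labelling should likewise reveal which ocean microbes are making protein. Embedding them in agarose beforehand raises the background, possibly because the gel keeps dye, and faint cells disappear. In both cases, a material included only for handling affects the answer.

**Exercise**

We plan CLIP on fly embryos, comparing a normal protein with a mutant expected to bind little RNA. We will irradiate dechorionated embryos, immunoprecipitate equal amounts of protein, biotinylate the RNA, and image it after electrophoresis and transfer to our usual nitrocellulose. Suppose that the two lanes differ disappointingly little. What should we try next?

**Solution**

The signal is read on a support presumed to contribute nothing, and anything extra that a support holds can blur a real contrast. The membrane stands where the beads and agarose stood, with free RNA as the unwanted passenger. It could brighten both lanes and make the mutant seem competent. This support performs a necessary separation, so test it before abandoning it.

In conventional CLIP, some membranes keep non-crosslinked RNA by an unknown mechanism, typically about 8% of the signal and occasionally 20% or more. In embryos this remains a suspicion. Prepare irradiated and unirradiated samples of each genotype, split them across two nitrocellulose products, and measure matching regions at one unsaturated exposure. Unirradiated signal that drops on one product implicates the membrane, whereas uniformly faint lanes suggest poor crosslinking or recovery. Choose the replacement by this test, since a product with less RNA of its own may keep more of yours.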